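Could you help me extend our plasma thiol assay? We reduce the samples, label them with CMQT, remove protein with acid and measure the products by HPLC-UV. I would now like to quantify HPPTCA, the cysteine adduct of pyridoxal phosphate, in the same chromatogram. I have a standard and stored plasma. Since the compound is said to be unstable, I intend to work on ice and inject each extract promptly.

Keep the unlabelled stock cold and dark, and use it within four hours, but give the extracts time at room temperature. HPPTCA starts reacting with the remaining CMQT only after acidification. Its peak rises for about five hours, then lasts at least two days. Rushing would lose much of that signal, and the nearly constant cysteine peak would give you no warning.

Reduce 50 µL plasma for 15 minutes with 5 µL of 0.25 M TCEP in 50 µL of 0.2 M phosphate, pH 7.4. Label for five minutes with 10 µL of 0.1 M CMQT. Add 10 µL of 3 M perchloric acid, then leave the tubes on the bench for five hours, without neutralizing them or removing reagent. Spin, separate on C18 and measure at 355 nm. Give spiked plasma calibrators the same wait, and subtract their endogenous signal.

This timing rests on one laboratory's experience. Follow one extract hourly and again the following day, and run everything within the period when its peak is flat.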